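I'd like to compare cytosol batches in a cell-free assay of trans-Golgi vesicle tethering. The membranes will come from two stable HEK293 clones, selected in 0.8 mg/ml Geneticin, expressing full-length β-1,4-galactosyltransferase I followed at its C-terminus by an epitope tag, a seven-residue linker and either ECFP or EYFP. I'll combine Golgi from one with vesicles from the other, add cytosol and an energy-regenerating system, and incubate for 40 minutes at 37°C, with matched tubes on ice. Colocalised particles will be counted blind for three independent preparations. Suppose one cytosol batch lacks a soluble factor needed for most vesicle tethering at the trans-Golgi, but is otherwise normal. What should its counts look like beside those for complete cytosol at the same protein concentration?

The count depends on where the fluorophore ends up. Galactosyltransferase I is a type II membrane protein, so its C-terminal tag lies in the lumen, leaving the cytoplasmic tail free and the label protected from cytosolic proteases. Stem cleavage can release some tagged enzyme, but secreted material is left in the medium, and material escaping during homogenisation is diffuse and not scored as particles. The label remaining in the two fractions is the same for every cytosol.

During incubation, ATP-driven acidification could dim luminal EYFP. To reverse the comparison, complete cytosol would have to hide most tethered particles selectively. That is unlikely because both batches support the same proton pump, and similar total EYFP particle counts would confirm it. Tethered vesicles may also fuse, but both colours then remain in one particle and still count. Chance overlap adds a background, which the ice tubes estimate.

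The deficient batch should therefore give clearly fewer colocalised particles at 37°C than complete cytosol, falling towards the ice value, while the ice counts should be similarly low for both. Some excess over ice may remain from factor-independent tethering or factor carried on the membranes.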